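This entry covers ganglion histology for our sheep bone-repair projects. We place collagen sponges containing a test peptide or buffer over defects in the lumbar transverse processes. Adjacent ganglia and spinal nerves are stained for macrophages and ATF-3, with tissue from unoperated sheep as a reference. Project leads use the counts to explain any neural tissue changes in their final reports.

1. Include identically operated sheep without sponges, because buffer-soaked collagen can attract macrophages to neural tissue it probably never contacts.
2. Count macrophages per area in ganglion and nerve near day 7, since they accumulate late.
3. Subtract sponge-free counts from buffer-sponge counts. Comparing peptide with buffer hides the implant's contribution.
4. Never blame surgery on the strength of ATF-3, because surgery alone can produce equal staining with fewer macrophages.
5. Repeat the subtraction for each new material, since the limited rat evidence may not transfer to sheep.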